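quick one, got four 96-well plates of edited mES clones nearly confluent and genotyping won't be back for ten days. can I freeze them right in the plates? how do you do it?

Yes, they'll keep at −80°C for several weeks. Feed them a few hours beforehand, then work one plate at a time:

1. Wash with PBS, add 50 µl trypsin per well and incubate for 5 minutes at 37°C.
2. Add 100 µl serum-containing medium and pipette to disperse.
3. Move 50 µl to a gelatinised plate with medium if you still need DNA or a backup. Otherwise discard it.
4. Mix in 100 µl cold 2× freezing medium (20% DMSO, 80% FBS).
5. Seal, label both base and lid, and freeze in a polystyrene box at −80°C.

Thaw quickly at 37°C, dilute chosen clones into 24-well plates and change the medium next morning. Each plate only thaws once, so wait for all its genotypes.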